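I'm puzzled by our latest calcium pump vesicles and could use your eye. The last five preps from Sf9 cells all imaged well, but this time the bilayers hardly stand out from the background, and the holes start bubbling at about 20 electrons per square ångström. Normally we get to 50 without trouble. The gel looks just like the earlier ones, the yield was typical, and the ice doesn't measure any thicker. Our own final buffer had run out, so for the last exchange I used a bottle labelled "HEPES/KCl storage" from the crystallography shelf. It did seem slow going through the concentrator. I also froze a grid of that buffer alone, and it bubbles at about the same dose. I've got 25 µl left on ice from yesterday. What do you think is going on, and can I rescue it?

My bet is that the borrowed buffer contains glycerol, or possibly sucrose, as storage buffers often do. Either would reduce bilayer contrast, bubble early and slow the concentrator. The buffer-only grid bubbling at the same dose puts the fault in the bottle, so your vesicles are probably fine.

Make fresh buffer to your usual recipe and dialyse today in a 10 to 20 kDa microdialysis device made for that volume. Use 100 ml or more at 4 °C for three to four hours, with two changes. Gradual removal is kinder to the vesicles, because additive trapped inside draws in water when the outside is suddenly diluted. Start with half the sample and expect some increase in volume.

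Meanwhile, ask the bottle's owner what is in it, or compare it with your own buffer on a refractometer. Dialysis won't reliably clear a large PEG, so in that case dilute stepwise to about 1 ml, pellet at 100,000 g for 45 minutes and resuspend in 10 to 15 µl. Sucrose inside sealed vesicles may linger either way, but the background should clear.

Freeze a fresh buffer blank alongside the rescued sample and check that both tolerate your usual 50 electrons per square ångström. If the vesicles end up sparse, apply sample two or three times or use thin continuous carbon.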